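What harm can a rinse do?

In printed gene-delivery arrays, each dried spot should pass one construct to the cells that land on it. Rinsing around the time of seeding can mix up neighbouring spots, possibly by carrying vector or barely attached cells between them.

In cultures switched into production by withdrawing a drug, rinsing the drug away tends to give smaller, less consistent harvests. The cells cling weakly, and washing probably loosens them. In both cases, a cleaning step seems to move the sample itself.

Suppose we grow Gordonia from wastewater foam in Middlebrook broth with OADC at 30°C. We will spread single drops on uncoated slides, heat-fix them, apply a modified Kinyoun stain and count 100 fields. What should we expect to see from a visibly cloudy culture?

Like the spots and the cell layer, this smear must withstand liquid without a firm anchor. Suspect that much of it will leave, making a dense culture look sparse, or suggesting that something else caused the cloudiness. Those other rinses can be omitted, but a stain's cannot.

Mycobacterial broth smears are poorly secured by albumin and heat, yet hold well once UV-C has acted on the albumin. Test whether Gordonia benefits too:

1. Spread 30–50 µL over a 1 cm circle and dry completely. OADC provides sufficient albumin.
2. Heat six such slides at 65°C for 2 hours.
3. Cover three with dark paper, and put all six face up in a UV-C crosslinker for 10 minutes at about 3.5 mW/cm².
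4. Stain, code and count them, noting colour, since UV can weaken acid-fastness.
5. Adopt the exposure if it leaves more well-stained cells.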